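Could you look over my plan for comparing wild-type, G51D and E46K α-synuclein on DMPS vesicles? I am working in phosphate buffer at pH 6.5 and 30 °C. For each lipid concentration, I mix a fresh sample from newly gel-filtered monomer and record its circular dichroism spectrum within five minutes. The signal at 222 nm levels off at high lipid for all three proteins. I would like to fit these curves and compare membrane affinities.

Each point comes from fresh monomer measured within minutes, so your plateau reflects saturation of binding. Plateaus mislead when these variants are followed over time as they aggregate on DMPS. There, rises after 200–300 h can reverse the thioflavin T ranking, and at least 400 h of recording is needed. Your samples never age that far, so go ahead. Subtract the matching vesicle blanks, normalize for protein concentration, and fit the 222 nm signal against lipid concentration with a binding model that allows for lipid depletion. Compare affinities across replicate titrations.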